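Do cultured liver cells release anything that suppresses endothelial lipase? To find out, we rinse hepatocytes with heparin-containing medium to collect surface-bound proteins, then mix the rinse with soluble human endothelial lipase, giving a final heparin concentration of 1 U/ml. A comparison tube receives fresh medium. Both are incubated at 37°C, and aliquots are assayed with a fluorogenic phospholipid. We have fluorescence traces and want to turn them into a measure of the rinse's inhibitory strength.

Each trace's slope reflects the enzyme still active after incubation. With first-order decay, activity is A(t) = A₀ exp(−kt), where k = ln(2)/half-life.

Let f be the fraction of activity spared by an inhibitor. The rinse tube gives A₀ f exp(−k₁t), and the comparison tube gives A₀ exp(−k₀t). Their ratio is f exp[−(k₁ − k₀)t], which equals f only when the decay constants agree.

Here they probably differ, because 1 U/ml heparin can shorten the half-life by roughly 40%. After half an hour, expect a ratio near 0.6 with no inhibitor at all. A₀ has already cancelled, so normalizing to time zero cannot help. The exponential disappears when the control shares both the heparin concentration and the incubation time. The procedure follows from that.

1. Add up heparin from all sources, including the enzyme harvest.
2. Prepare enzyme with and without heparin, each with and without cell material. Unused rinse medium supplies the essential heparin-only control. A heparin-free rinse supplies the fourth condition, although it may collect different proteins.
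3. Keep everything cold, then move it to 37°C and sample at 0, 5, 10, 20, 30 and 60 minutes.
4. Read linear slopes at room temperature, where decay is slow. Subtract matching blanks without added enzyme, since the rinse may contain lipases.
5. Fit ln(activity) against time, omitting values near background, and compare half-lives within one preparation. If the plot bends, interpolate the time to 50% activity.
6. Obtain inhibition as 1 − f = 1 − (rinse activity / matched control activity).
7. Add heparin to a control aliquot just before reading. An immediate drop points to assay interference.

This dose also blocks ANGPTL3, so finding no inhibition cannot exclude that protein. The destabilization rests on limited evidence and has no known mechanism, so rely on your own fitted constants, particularly at other doses.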